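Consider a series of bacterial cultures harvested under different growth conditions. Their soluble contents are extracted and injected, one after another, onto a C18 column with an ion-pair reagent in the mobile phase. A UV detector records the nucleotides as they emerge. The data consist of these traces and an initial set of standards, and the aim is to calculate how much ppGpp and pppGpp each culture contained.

Ordinarily, amount equals area divided by calibration slope, but this requires capturing the whole peak. Extracts carry divalent metals, which probably accumulate on the column and hold back phosphate-rich molecules. If a fraction f of ppGpp spreads into an overlooked flat component, the calculation returns (1 − f) times the true amount.

Because f is unknown, it must be kept small. Splitting can begin by injection 30–50 of a 250-injection lifetime, so wash routinely before then with 50 mM EDTA, pH 8.0, on a compatible column. Chelation cannot guarantee detection, so if realistic spikes fail, measure ppGpp and pppGpp separately by anion exchange.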